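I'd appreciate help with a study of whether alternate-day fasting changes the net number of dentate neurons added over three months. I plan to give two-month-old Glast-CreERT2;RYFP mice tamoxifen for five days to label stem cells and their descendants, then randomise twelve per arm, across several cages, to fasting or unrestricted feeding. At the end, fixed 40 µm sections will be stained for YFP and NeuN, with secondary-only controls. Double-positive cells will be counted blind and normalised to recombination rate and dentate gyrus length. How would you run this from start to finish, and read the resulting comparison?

Because you label before randomising, the arms should start with equivalent marked populations. A little tamoxifen will persist into the first fasts, but it is unlikely to add much differential labelling after five doses. What remains is whether fasting could change either denominator.

Recombination rate should be the fraction of radial stem cells that are YFP-positive. Fasting might change the size of that pool, but it should affect labelled and unlabelled cells alike, leaving the fraction stable. Dividing by the number of remaining YFP stem cells, or by all YFP cells, would answer a different question, since both can respond to diet.

Dentate length could also differ if fasting restricted growth, but a spurious 25% increase would require a 20% shortening. That is implausible in mice starting at two months, when brain growth is largely complete, and your own length measurements will check it.

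I would go ahead, randomising within sex and litter and recording weight and intake. Perfuse both arms at the same time of day after a feeding day, fix them identically, and take every sixth section through the dentate gyrus from a random start. Stain in mixed batches, adding GFAP and SOX2 with YFP on an adjacent series to measure recombination. Confirm double labelling in confocal stacks, since YFP-positive glial processes wrap around unlabelled neurons. For each mouse, divide the YFP/NeuN count by the length sampled and the recombined fraction, then estimate the fasting-to-control ratio with cage in the model, reporting the raw counts too.

A ratio convincingly above one means that fasting increased the net addition of neurons from this lineage, and one below means that it reduced it. A narrow interval around one indicates little effect. The count combines production and survival, which suits your question about net addition.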